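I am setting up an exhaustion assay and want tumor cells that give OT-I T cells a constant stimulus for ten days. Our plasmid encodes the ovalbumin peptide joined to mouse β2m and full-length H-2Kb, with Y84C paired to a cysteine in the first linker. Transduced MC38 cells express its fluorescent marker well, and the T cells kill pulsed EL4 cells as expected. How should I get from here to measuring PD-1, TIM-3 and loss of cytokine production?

Keep your plasmid and move on to a short pilot. The concern about disulfide traps paired with mouse β2m applies to hybrid molecules whose peptide-binding domains come from HLA-A2 and whose α3 comes from H-2Kb. Those can leave competent T cells wholly unresponsive. Your heavy chain is H-2Kb throughout, so mouse β2m is its natural partner and the trap is a standard choice.

First, sort the transduced cells and confirm display with 25-D1.16, the antibody against this peptide–Kb complex. Prepare a matching line with an unrelated Kb-binding peptide, and check overnight that OT-I cells make IFN-γ only against the ovalbumin line.

Next, transfer activated T cells onto fresh targets every two days. Maintain a parallel culture on the control line with identical cytokine support. On days 2, 6 and 10, count viable T cells, stain for PD-1 and TIM-3, and restimulate equal numbers to measure IFN-γ and TNF.

When interpreting the time course, allow for antigen density that may far exceed what an ordinary tumor presents.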